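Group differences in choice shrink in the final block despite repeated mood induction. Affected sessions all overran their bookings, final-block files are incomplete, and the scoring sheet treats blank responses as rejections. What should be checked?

Check first whether trials that were never run are being scored as rejections. If overrunning sessions were stopped early, both groups would collect artificial rejections, shrinking the difference between them.

- Compare a few raw files with the scoring sheet. Blanks in one run at the end indicate a cutoff, while scattered blanks suggest timeouts or skipped responses.
- Recode blanks as missing and recalculate using answered trials only, making sure the formulas don't turn empty cells into zeros. If the difference returns, and complete sessions show it too, scoring is the likely explanation.
- Compare last timestamps with booking end times. If participants actually finished, look for a saving or export failure and recover any backup logs.
- Count missing trials by group and item. A longer induction, slower responding in one condition or a fixed trial order could bias what remains.
- If the effect still shrinks in complete sessions, examine final-block mood ratings. Converging ratings suggest habituation, which calls for fresh induction material. Separated ratings with very fast or repetitive choices suggest fatigue, which calls for a shorter task. If both look fine and the same items repeat without feedback, mood may be losing its influence on choices, so put the key trials in the first block next time.

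Reanalyse with a mixed logistic model including group by block, and report the scoring correction. If too little of the final block survives, rely on the earlier ones. For future sessions, add 15 minutes to bookings, save after every trial and code rejection, timeout and not presented separately.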